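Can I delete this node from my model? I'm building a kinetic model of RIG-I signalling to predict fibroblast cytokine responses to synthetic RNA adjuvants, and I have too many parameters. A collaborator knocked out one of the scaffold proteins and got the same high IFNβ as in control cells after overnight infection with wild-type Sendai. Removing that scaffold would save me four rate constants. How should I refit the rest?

Best answer: Keep the node until your collaborator has tried other stimuli. Wild-type Sendai can give normal interferon even when a real contributor is gone, so pruning now could distort your adjuvant predictions. Request a matched comparison with established C- or V-deficient Sendai, Newcastle disease virus and transfected in vitro-transcribed dsRNA. Alongside interferon and IRF3, get IL-6 and IκBα transcripts for NF-κB, and early non-α4 IFNα transcripts for IRF7. Fit those branches separately. This masking is known from just one adaptor in mouse fibroblasts, so if everything matches, pruning is reasonable for these cells.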